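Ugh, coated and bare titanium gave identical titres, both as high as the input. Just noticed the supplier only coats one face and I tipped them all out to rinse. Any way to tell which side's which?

Usually, yes. A water drop is the best first try, since most coatings wet differently from bare titanium. Use an unused coupon of known orientation as a reference if you have one, and disinfect any that have seen virus, bearing in mind that this may alter the coating.

1. Put 2 to 5 µL of water on each dry face in turn and photograph it from the side. The face that differs from your bare controls is probably the coated one. Compare several, because fingerprints and polishing also change wetting.
2. Tilt them under a bright lamp or a dissecting microscope. Look for a faint interference colour, a change in gloss, an edge bead or a bare clamp mark. Some organic coatings also show up under UV.
3. Ask the supplier whether they coat the polished face or mark the back, and whether the coating tolerates your rinse.
4. Touch multimeter probes gently to two spots near an edge. An insulating coating reads high while bare titanium conducts, though very thin or metallic coatings won't show.
5. If it's still unclear, try ATR-FTIR for an organic coating, SEM with EDS for an inorganic one, or XPS for a very thin layer.

Testing the wrong face could explain your result, but tipping them out should have left roughly half the right way up. With three coupons, all landing face down is a one in eight chance, and with six it is one in 64. If you tested many and none showed a reduction, suspect that the coating rinsed off or is inactive under these conditions. The full recovery from bare titanium suggests that the assay itself is fine.

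If you can't identify the faces, use fresh coupons, or test both faces on separate pieces cut from one coupon. For the repeat, scratch a mark on each back as you unpack, rinse them individually with forceps, and include a few unrinsed coupons plus copper as a positive control.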